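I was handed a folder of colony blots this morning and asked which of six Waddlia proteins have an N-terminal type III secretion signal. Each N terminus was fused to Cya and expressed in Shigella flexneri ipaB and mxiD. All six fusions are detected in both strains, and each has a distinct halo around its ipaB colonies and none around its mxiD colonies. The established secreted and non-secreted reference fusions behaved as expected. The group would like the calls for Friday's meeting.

My first question is whether any call would rest on a missing halo in ipaB. That is where plates mislead, since an expressed fusion can look blank beside perfect controls and still be secreted. Any such candidate would need a liquid culture, with its concentrated supernatant judged against its pellet so that a trace of an abundant protein was not mistaken for secretion.

Here all six have halos in ipaB alone. A colony blot is sufficient to establish a signal, so there is no candidate left to retest. I can score these directly.

First, I will match each membrane to its plate map, making sure that the strain and construct labels agree.

Second, I will file each ipaB image beside its mxiD partner. The ipaB strain secretes constitutively, while mxiD lacks a working apparatus, so the contrast ties the halo to type III secretion. It matters that the fusions are expressed in mxiD too, because otherwise that strain might simply have had nothing to release.

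Third, I will attach the reference fusion images to show that the plates and antibody worked.

Fourth, I will enter "signal" for all six and give "colony blot" as the supporting assay. I have no negatives whose start codons or orthologs need another look, and a poor software prediction would not overturn what the membranes show.

Finally, I will write down the limits. False positives are thought to be uncommon in this assay, below about one in twenty, but I will ask whether the group has checked that with fusions from cytosolic Waddlia proteins. I will also say that these results show recognition by Shigella. Whether Waddlia delivers the full proteins to its host needs separate evidence.

The table can go to Friday's meeting with six positive calls from the blots we already have.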